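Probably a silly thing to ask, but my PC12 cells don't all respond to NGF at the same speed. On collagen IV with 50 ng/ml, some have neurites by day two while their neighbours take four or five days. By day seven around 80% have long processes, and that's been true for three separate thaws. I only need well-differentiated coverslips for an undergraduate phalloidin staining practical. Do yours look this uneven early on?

That unevenness is normal for PC12 cells, and nothing needs fixing. Even within one culture, cells differ in their responsiveness to NGF and in where they are in the cell cycle when it arrives, so neighbours can start days apart. Around 80% with long processes by day seven, across three thaws, is a good, reproducible result.

Keep your conditions and start the coverslips seven or eight days before you want to fix them. Replace the medium with fresh NGF every two to three days, and seed sparsely enough that students can see individual growth cones. Make a few spares to cover breakages.

The main risk is washing the neurites off, so pipette gently against the wall of the well and never let the coverslips dry. Fix for 15 minutes in warm 4% formaldehyde in PBS, using a methanol-free stock because methanol spoils phalloidin staining. Adding 4% sucrose helps preserve the growth cones.

You can fix up to a week ahead and store them in PBS at 4°C. On the day, five minutes in 0.1% Triton X-100 followed by 20 to 30 minutes in phalloidin should do it. A few coverslips without NGF make a nice comparison for the students.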